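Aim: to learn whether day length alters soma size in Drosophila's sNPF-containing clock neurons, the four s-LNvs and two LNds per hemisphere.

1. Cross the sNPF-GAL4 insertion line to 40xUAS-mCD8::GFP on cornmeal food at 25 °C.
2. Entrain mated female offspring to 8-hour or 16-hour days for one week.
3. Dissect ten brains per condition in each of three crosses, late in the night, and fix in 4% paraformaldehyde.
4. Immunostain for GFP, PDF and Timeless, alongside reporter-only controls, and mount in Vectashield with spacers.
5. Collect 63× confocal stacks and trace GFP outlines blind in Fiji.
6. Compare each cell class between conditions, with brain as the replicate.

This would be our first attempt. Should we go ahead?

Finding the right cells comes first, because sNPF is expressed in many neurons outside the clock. Late-night Timeless staining, with PDF and position, will locate the s-LNvs and the LNd cluster. Everything after that depends on GFP, which must both single out the sNPF-containing LNds and supply every outline. Where does our expectation of six labelled cells per hemisphere come from? It comes from the peptide's distribution, whereas the reporter follows an insertion that need not match it. Reporter-only controls cannot test that match.

A strong reporter with antibody amplification would seem enough, and nothing in the design predicts otherwise. The difficulty emerged only when the line was examined experimentally: mushroom bodies label well, while these clock neurons show almost no GFP in females and only sporadic labelling in males. Observations are few and may not extend to other insertions, but our three crosses could easily yield no usable comparison.

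We should begin with about five female brains, counting GFP-positive cells among independently identified s-LNvs and LNds and checking the mushroom bodies to confirm the staining. Unless the targets label consistently, we will replace the driver with an sNPF knock-in, repeat those counts, and only then start the day-length experiment.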